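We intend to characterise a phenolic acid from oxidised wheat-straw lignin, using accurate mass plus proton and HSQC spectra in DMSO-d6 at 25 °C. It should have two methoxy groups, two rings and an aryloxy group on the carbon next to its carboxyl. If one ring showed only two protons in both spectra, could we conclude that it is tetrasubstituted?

That would turn a missing signal into evidence for a substituent. Motion between molecular states can flatten individual resonances beyond detection, and two experiments at one temperature can share that blind spot.

Salvianolic-type acids with your ether and carboxyl arrangement can lose aromatic and oxymethine signals in DMSO-d6, probably through such exchange. For a lignin fragment this is only a suspicion, but it would make an ordinary trisubstituted ring seem to carry an extra linkage.

For now, you could conclude that the ring has at least two protons. Check whether observed C–H plus exchangeable protons reach the formula, without simply calling the remainder hydroxyls. If they fall short, add a few microlitres of D2O to the tube and count again, looking for emerging peaks. Follow with HSQC and HMBC at around 328 K if anything is still missing. Accept four substituents only when every atom is accounted for and every coupling has a partner.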